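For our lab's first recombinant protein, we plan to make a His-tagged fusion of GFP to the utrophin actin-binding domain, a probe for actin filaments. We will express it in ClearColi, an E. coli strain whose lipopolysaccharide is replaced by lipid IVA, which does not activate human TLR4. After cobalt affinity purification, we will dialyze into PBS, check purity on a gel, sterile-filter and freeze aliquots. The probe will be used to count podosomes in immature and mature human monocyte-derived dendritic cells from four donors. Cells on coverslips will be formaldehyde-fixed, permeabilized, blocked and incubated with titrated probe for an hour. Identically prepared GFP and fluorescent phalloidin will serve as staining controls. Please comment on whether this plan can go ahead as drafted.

With a bacterial protein and dendritic cells, the natural worry is that contaminants will mature the cells. I know that maturation makes them lose podosomes, so this could erase the very difference you want to count. ClearColi would not wholly remove that risk in living cultures, since lipoproteins and other bacterial products can signal through receptors other than TLR4. Your cells, however, are fixed before they meet the probe. They cannot respond, so endotoxin testing or further cleanup would buy you nothing. The same fact removes the concern that the utrophin domain might stabilize filaments and alter podosome turnover.

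Could fixation destroy the binding site instead? Formaldehyde generally preserves filamentous actin well, and to my knowledge the utrophin domain can stain fixed filaments. It might favor some actin networks or penetrate dense ones less readily than a small molecule does, but podosome cores are bright, distinct spots, and your phalloidin control would reveal a probe that missed them. Titration and identically prepared GFP cover excessive background and sticking through the tag or fluorophore.

Next is the protein itself. A first preparation may contain cleaved GFP or material that tolerates freezing poorly. Substantial cleavage would show on your gel, while lost activity would show as weak staining beside phalloidin. Aggregates could resemble podosomes, but they would not reproduce the phalloidin pattern, so that failure would also be visible with what you have planned. Neither GFP nor this domain needs mammalian modifications to work, and cobalt purification followed by dialysis is adequate for a stain.

Finally, donors will vary, but comparing immature and mature cells from each of four people is reasonable for a difference that is usually large.

I am confident that the plan can go ahead as drafted. ClearColi is more than this application requires, but it should make the protein perfectly well and gives you no reason to change course.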